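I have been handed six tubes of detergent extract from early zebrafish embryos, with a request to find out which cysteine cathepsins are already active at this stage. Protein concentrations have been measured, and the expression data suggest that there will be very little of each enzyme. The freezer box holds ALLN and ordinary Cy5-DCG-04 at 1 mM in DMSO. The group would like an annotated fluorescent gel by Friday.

A quick gel with probe simply diluted from stock could have me reporting a lane full of cathepsins when most of the bands are unrelated proteins. The real ones might be buried underneath. An ALLN lane would expose the false bands without uncovering anything, and pushing the dose or incubation could make matters worse.

The thing to fix is the probe's ethyl ester. It is useful for getting into cells, where esterases cleave it, but I have no membranes to cross and cannot rely on these extracts to cleave it. I need to make the free acid myself. Its carboxylate probably helps seat it in the active site, as in E-64, though that explanation is untested.

On the day, I will combine 8 µl water, 1 µl probe stock and 1 µl of 100 mM NaOH. That makes 100 µM probe in 10 mM NaOH and 10% DMSO. It gets one hour in a dark drawer at room temperature. I need a timer, since prolonged base can harm both dye and epoxide.

While waiting, I will bring the extracts to 50 mM sodium acetate, pH 5.5, with 2 mM DTT, and give the controls 30 minutes with 10 µM ALLN. Each 50 µl reaction then receives 0.5 µl probe, for 1 µM final. That brings along only 0.1 mM NaOH, which the acetate can handle. I will label for an hour at room temperature in darkness, heat in reducing SDS sample buffer, run and scan.

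The support for this is qualitative and comes from malaria parasites, and fish enzymes might prefer either form. My first gel therefore needs four equally loaded lanes: ester and acid, each with and without ALLN. I will annotate only competed bands. If they are weak, I will choose the time that gives the best competed signal over background from a time course. If hydrolysis abolishes them, I will check the probe for the expected 28 Da loss by mass spectrometry.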